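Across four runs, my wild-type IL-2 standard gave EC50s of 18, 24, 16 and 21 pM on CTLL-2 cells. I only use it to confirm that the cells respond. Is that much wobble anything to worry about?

No, that's good reproducibility for CTLL-2 cells. Your EC50s average about 20 pM, with a CV of about 18% and only a 1.5-fold spread from lowest to highest. Twofold differences between runs are common in this kind of assay, so for confirming that the cells respond, you can carry on as you are.

A reasonable working range would be 10 to 40 pM, provided the curve has clear plateaus and the usual signal over background. Keep logging the EC50 with the passage number, and look into it only if you see a sustained drift or repeated results outside that range. At that point, try a fresh IL-2 aliquot first, then an earlier vial of cells.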